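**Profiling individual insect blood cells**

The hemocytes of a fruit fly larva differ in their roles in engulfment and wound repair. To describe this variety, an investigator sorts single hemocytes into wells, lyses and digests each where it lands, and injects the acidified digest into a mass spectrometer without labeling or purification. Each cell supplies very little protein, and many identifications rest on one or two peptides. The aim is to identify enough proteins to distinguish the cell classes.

The customary preparation omits both reduction and alkylation to limit losses, but it thereby sacrifices most cysteine-containing peptides, which remain linked by disulfides or become oxidized.

Only alkylation should be dropped. Dithiothreitol (DTT), included at about 1 mM in freshly made digestion mix, keeps thiols reduced while trypsin and Lys-C work. Promptly bringing the digest to about pH 2 then preserves them, because protonated thiols form disulfides very slowly. Samples are kept cold and injected soon afterward. The search must treat cysteine as unmodified, since fixed carbamidomethylation assigns these peptides the wrong mass.

The reward can approach a fifth more precursors, with about half that proportional gain in proteins. Evidence is limited and laboratories disagree, so the investigator should titrate DTT against an untreated control, using similarly sized cells and no match-between-runs. The right dose is the lowest that brings cysteine identifications to a plateau without impairing digestion or overall depth.

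Alkylation remains necessary if peptides will later meet neutral or basic conditions, and DTT is unsuitable for studying native disulfides.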